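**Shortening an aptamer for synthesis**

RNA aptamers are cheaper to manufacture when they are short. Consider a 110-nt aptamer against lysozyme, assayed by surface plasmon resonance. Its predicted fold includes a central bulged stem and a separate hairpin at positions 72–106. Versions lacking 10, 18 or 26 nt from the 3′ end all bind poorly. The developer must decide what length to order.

Declaring the 3′ end essential could mean paying for about 40 needless nucleotides. Every version tested retains a piece of the hairpin, which may pair with the binding core and disable it, so all three failures could share one artifact.

Delete the hairpin completely, ending at 71, 66 and 61, and measure affinity alongside the parent. Take the shortest reproducible binder as the provisional boundary, regardless of longer failures. Stop only when deeper cuts, including removal of the next domain, stay inactive. Recovery is not assured, and if binding never returns, keep the original end.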